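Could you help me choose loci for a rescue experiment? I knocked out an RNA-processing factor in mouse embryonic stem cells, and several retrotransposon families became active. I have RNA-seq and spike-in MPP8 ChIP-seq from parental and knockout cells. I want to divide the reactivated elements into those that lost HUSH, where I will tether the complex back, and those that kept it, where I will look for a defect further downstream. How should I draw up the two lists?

Lists drawn from MPP8 alone could file elements that lost HUSH under "kept it" and send you after a downstream defect that does not exist. MPP8 also binds independently of HUSH, notably at TRIM28-bound LTR elements, so its signal can rise on a real target as the complex leaves.

Before choosing loci, ChIP the defining subunit, TASOR, in both lines. Use an endogenous tag, since the antibodies are troublesome, and map TRIM28 too.

Take parental peaks carrying both TASOR and MPP8 as your candidates, whether or not they have H3K9me3. Group them by TRIM28 occupancy, H3K9me3 and family, keeping LINE-1 apart from LTRs. Calculate log2(knockout/parental) from normalized signal for each protein.

Assign the lists by TASOR. Elements where it falls go on the tethering list even if MPP8 climbs. A matching climb at TRIM28 sites that never had TASOR supports a gain outside HUSH.

Finally, confirm by immunoblot and co-immunoprecipitation that there is intact complex to tether. Until you have TASOR data, leave the TRIM28-bound elements unassigned.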